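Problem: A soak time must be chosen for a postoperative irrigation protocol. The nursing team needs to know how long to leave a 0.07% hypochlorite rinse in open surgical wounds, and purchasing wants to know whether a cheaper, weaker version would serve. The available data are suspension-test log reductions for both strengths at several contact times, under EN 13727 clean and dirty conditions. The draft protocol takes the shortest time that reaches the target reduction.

Cause for concern: Neither dataset reliably predicts killing in wound fluid. At about this strength, low albumin can overstate it by three logs or more, favouring too short a soak or too weak a product. Albumin with erythrocytes can understate it despite having a realistic protein content. The likely reason is that exudate's peptides consume chlorine more readily than albumin, while red cells quench it excessively.

Remedy: Measure the time course again before choosing.

1. Make sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, at pH 7.2.
2. Prepare the inoculum in it. This is the decisive change, since standard diluent supplies only 1 g/L peptone.
3. Leave one volume of inoculum with one volume of 3 g/L bovine serum albumin for two minutes, omitting erythrocytes.
4. Start the clock on adding eight volumes of rinse. The tube now holds 2 g/L peptone and 0.3 g/L albumin.
5. Neutralize and plate at 1, 5 and 15 minutes, with clean and dirty loads in parallel.
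6. Because support for this recipe is thin, check it if possible with pooled, centrifuged, sterile-filtered exudate replacing the albumin, and bacteria in standard diluent. Keep acute and chronic pools apart and note any collection dilution.
7. Using conditions that kill partially, calculate artificial-load minus exudate log reduction for each pair and plot it against the pair mean. Report the mean difference, its confidence interval and the mean ± 1.96 standard deviations. Positive bias means overstated efficacy, and a wide interval spanning zero does not establish equivalence.
8. Shortlist the strength and earliest time that reach the target with peptone and albumin. Longer soaking will not rescue a rinse whose chlorine is exhausted.

Treat that time as provisional. The model may understate killing in diluted chronic exudate and is unvalidated for undiluted exudate, bleeding wounds and biofilms.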